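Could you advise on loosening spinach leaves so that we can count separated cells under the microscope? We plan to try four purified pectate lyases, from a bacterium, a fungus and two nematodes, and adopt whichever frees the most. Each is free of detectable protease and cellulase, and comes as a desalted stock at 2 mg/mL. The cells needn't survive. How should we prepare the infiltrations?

Contaminating enzymes are the usual worry, but your stocks have been checked for the obvious ones. I'd pay more attention to their varied origins. Unrelated candidates often peak under different conditions, and a uniform test shortchanges those that peak far away. Mass spectrometrists meet this when the default energy for fragmenting peptides is about twice what some highly charged ones need, making good targets look weak.

Your equivalent dial is pH. It can determine whether an infiltrated lyase macerates at all, so diluting everything into one buffer might make you reject your best cell separator.

Measure the pH profiles first. Add 10 µL of enzyme to 190 µL of 50 mM buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride, and follow absorbance at 235 nm across pH 3.8 to 10. Dialyze each into its best buffer, avoiding phosphate, and recheck activity. Infiltrate at 0.4 mg/mL with equal calcium, each next to a patch of its own dialysate. Count the cells released beyond that control, and adopt the winning enzyme together with its buffer.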